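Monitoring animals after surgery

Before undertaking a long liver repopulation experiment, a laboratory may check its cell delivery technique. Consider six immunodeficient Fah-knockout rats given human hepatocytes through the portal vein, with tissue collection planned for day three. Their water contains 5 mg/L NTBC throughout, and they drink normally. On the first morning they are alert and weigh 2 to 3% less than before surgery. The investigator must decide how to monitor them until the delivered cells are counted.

Most workers would weigh the animals daily, examine them and intervene at the approved limits. That is the correct choice here.

Weight becomes a poor guide when Fah-deficient rats have their NTBC lowered or removed to favor a graft. Liver injury can then outrun weight loss, so rescue must follow a timetable calibrated beforehand. A working pattern is 7 days at 0.2 mg/L followed by 4 days at 5 mg/L, begun a week before transplantation. Stretching the low phase to nine days can kill roughly half the animals.

These six rats, however, receive the full protective dose from start to finish. They have no injury phase and hence no rescue to time. A small early dip in weight is ordinary after abdominal surgery.

Calculate percentage loss as 100 × (preoperative weight − current weight) / preoperative weight. Provide the prescribed analgesia, inspect wounds and confirm continued eating and drinking. Refer progressive loss or signs of illness to the veterinarian. On day three, collect the livers and count human-marker-positive cells as planned.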